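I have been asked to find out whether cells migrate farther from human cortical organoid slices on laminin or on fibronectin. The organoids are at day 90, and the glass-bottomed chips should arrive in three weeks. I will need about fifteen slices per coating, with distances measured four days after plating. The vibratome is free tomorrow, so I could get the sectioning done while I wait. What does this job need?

Above all, it needs slices that stick. If I cut tomorrow, they will float for three weeks, and people who do this work find that even a few days afloat leaves slices unable to attach to coated glass. Fresh ones attach and send out cells. I could end up blaming both coatings for a fault in my calendar.

Waiting has a price, because the organoids will pass 100 days and may well develop dead cores. I can afford that. In cortical tissue the core tends to fall out at cutting or over the next few days, and the surviving ring still attaches and sprouts. I must remember not to throw away slices with holes.

So the organoids stay whole until the chips are here and coated. That morning I will cut at 200–250 µm, let the slices recover for 1–3 hours in the incubator, and share them between the coatings. I will count those still attached after the day-two feed and measure migration on day four. I am leaving tomorrow's slot to someone else.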